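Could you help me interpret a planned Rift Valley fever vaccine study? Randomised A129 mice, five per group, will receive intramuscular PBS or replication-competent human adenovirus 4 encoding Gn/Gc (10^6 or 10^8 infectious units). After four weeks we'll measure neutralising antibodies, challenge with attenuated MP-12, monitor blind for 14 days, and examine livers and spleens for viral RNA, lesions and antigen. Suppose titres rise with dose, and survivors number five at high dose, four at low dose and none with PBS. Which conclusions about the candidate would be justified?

The vaccinated groups differ from the PBS group in receiving adenovirus as well as Gn/Gc, so nonspecific protection by the vector deserves consideration. To explain the result, it would have to rescue nine of ten mice from a lethal challenge four weeks later. Innate stimulation largely subsides within days, human adenovirus 4 replicates poorly in mouse cells, and A129 mice cannot respond to type I interferon. With neutralising titres also rising with dose, Gn/Gc-specific immunity is much the likelier explanation. An empty-vector group would confirm that attribution but is unlikely to overturn it.

The tissues may also differ in sampling time. If controls are collected when they succumb and survivors on day 14, acute infection is being compared with recovery, and that difference does not cancel. Clean organs in survivors would then show that infection was controlled by day 14, but not that it was prevented. Measuring the reduction in peak burden requires sampling on the same day. The survival comparison is unaffected.

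The model sets a further limit. MP-12 is attenuated but can kill interferon-receptor-deficient mice, and the deaths of all controls show that it was a meaningful challenge here. It does not stand in fully for field exposure in livestock or people.

The justified conclusion is that one dose induces dose-dependent neutralising antibodies and protects A129 mice against lethal MP-12 challenge at four weeks. Against PBS, two-sided Fisher tests give approximately p = 0.008 for the high dose and p = 0.048 for the low dose, before adjustment. Five survivors versus four does not establish that the higher dose protects better, and the data do not define a protective titre or prove that antibody alone is responsible. The candidate merits further development, with durability, efficacy against field strains and safety in a host that supports vector replication still untested.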